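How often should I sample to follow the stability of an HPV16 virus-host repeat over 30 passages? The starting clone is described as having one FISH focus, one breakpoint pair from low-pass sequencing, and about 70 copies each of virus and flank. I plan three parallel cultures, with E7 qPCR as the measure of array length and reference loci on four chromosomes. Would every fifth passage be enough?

Best answer: Gain or loss of a reference chromosome is the familiar hazard, but four separate references should expose it.

Before fixing dates, consider that you're monitoring one structure through a sequence that others could share. The readout follows their sum, so a change in an unlisted contributor looks like a change in your target.

With HPV, that contributor can be a virus-only tandem array. Low-pass sequencing can miss one, probably because its entire length comes with only two host junctions. If it shrank, E7 would fall and you'd call a stable locus unstable. If it grew, it could mask real losses. Sampling more often would resolve neither.

Every fifth passage is a reasonable start, provided you schedule a structural baseline first. One focus, one breakpoint pair and 70 copies of each don't prove that there is a single array. Run a viral Southern using a single cutter, alongside a non-cutter for episomes, and take the junction bands' share times total copies as the mapped array's count. Check it by fiber-FISH with viral and flanking probes, sorting about a hundred virus-positive fibers into alternating and virus-only classes.

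Freeze cells at every sampling, because the starting proportions may drift. Repeat both assays at the end and wherever E7 shifts, always pairing them with qPCR from that same passage.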